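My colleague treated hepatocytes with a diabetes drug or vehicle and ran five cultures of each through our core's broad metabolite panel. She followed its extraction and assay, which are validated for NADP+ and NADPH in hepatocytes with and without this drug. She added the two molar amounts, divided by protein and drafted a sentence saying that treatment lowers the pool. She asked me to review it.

Her analysis is appropriate. A broad panel can misstate the direction of an NADP change when generic handling lets the cofactors degrade or interconvert unequally between groups, or when ion suppression differs. That possibility would call for fresh cultures and a dedicated assay. Here, however, the extraction and measurement were already validated for both forms in the same cells under both conditions, so remeasurement is unnecessary. I told her to keep the sentence, plot each culture's total, show the two forms alongside, and give the fold change with its confidence interval.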